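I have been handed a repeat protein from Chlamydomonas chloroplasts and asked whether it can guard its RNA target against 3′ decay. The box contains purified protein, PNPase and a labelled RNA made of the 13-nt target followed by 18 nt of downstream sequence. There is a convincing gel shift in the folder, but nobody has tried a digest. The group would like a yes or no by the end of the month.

A quick digest could have me reporting "no" for a protein that really can shield its target. Those 18 nt let PNPase get going, and an engaged enzyme may carry on through a short bound site. I could not tell that from an absence of protection.

So I need a new RNA that covers the full motif and stops at most one nucleotide later, with a 3′ hydroxyl. My readout becomes intact RNA as a fraction of the protein-only sample, since there is essentially nothing to trim.

I will bind trace RNA to about 1 µg protein in 15 µL (20 minutes, on ice), then digest with 0.2 µg PNPase (30 minutes, 25°C, 2 mM each of magnesium and phosphate). Specificity will rest on a BSA substitution, a protein titration and a similar RNA that does not bind.

Support for this effect is slim and labs disagree. My protein might hold firm, so I will check the old RNA in neighbouring lanes. Any boundary mapping can wait for Dis3 and its own tailed substrate.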